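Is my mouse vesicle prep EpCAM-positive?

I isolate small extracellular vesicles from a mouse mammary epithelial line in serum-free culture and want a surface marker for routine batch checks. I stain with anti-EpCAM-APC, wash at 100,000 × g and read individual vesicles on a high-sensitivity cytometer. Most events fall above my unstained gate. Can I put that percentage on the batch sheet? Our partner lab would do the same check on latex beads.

You first need to see what that antibody does to vesicles without EpCAM. They can look positive against unstained, isotype and buffer controls, because none of those measures this antibody sticking to vesicles.

Use an EpCAM knockout of your line, or other mouse cells confirmed negative. Make several preparations by your exact procedure, and stain the same amount with the same filtered, titrated conjugate. Subtract their fluorescence from your sample's. List EpCAM only if the difference dependably exceeds the negatives' prep-to-prep variation.

Your wash makes this especially important. Spinning at 100,000 × g can retain antibody aggregates and make most events in an antigen-free sample appear positive. Size-exclusion or TIM4-affinity washing can bring that down to a few percent. I would try one, checking it with negative vesicles and antibody alone, since your clone may behave differently.

Your partners should additionally test the antibody on blocked, vesicle-free beads, as labs disagree about how well blocking protects latex. If background lingers, they can try staining and washing before coupling. Send them negative vesicles whichever way they work.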